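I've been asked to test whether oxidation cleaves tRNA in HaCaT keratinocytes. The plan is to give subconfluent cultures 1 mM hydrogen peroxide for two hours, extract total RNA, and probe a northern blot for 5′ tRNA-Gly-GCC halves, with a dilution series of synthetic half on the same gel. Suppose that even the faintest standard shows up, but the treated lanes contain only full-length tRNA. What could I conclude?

An insensitive blot would be the obvious worry, but the visible standards would dispose of that.

What bothers me is that one treatment stands for a whole kind of stress, while the product depends on two events, cutting and failure of repair. A treatment that only disables repair leaves little trace if nothing is being cut, so a real effect can read as none.

For halves, cutting starts when RNases leave their inhibitor RNH1, and yield rises when oxidation inhibits RTCB, the ligase that probably reseals nicked tRNAs. In U2OS cells, peroxide can inhibit RTCB without detectably freeing the RNases. If keratinocytes do likewise, I'd dismiss oxidation wrongly. I could claim only that this exposure gives no detectable halves.

Switching to arsenite wouldn't help. In U2OS it supplies only the release, and the antioxidant N-acetylcysteine (NAC) doesn't stop it. Menadione supplies both events, and NAC abolishes its effect. Results differ between labs, and mine is another cell line, so I need to check.

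I'll start with 100 µM menadione for two hours, beside vehicle, 5 mM NAC, and menadione plus NAC. I'll also probe for precursor tRNA-Tyr fragments, which build up when RTCB stalls. Finding those without halves in the peroxide lanes would suggest that the RNases are still restrained. Then I'll titrate menadione dose and time against both probes, and confirm any rescue with a non-thiol antioxidant, since NAC can react with menadione directly.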